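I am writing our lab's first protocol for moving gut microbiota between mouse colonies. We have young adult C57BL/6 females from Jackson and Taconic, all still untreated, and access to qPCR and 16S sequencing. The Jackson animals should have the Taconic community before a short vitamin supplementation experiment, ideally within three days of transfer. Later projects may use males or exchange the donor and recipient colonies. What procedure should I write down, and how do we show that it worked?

Build the protocol around one-to-one co-housing. Gavage looks more reliable because the dose is measured, but faecal and caecal preparations both take roughly a week to reproduce the donor community. Living with a donor achieves this in roughly a day.

1. Bank baseline faeces from both colonies. Set aside untreated controls from each, plus Jackson mice that will receive antibiotics alone.

2. Supply recipients with drinking water containing 1 g/L ampicillin, 1 g/L neomycin and 0.5 g/L vancomycin for seven days. Follow with one day of ordinary water.

3. Move each recipient and one untreated Taconic female of matching age into a new cage with autoclaved food, water and bedding.

4. Leave them together, taking pellets on days one and three and every week thereafter. Supplementation can reasonably start on day three.

5. Specify when donors leave, using the same rule for every group. It is unknown whether the community holds after less than two weeks together, and remaining donors will share supplemented food.

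6. Define markers from untreated animals by summing each variant's log2 Taconic-to-Jackson abundance fold change and log2 prevalence ratio. Require an adjusted differential-abundance P below 0.05, with scores above 4 for donor markers and below −4 for native markers.

7. Confirm that recipients have close to the donors' number of donor markers and few native ones. Compare unweighted UniFrac distances to both control colonies, without treating nonsignificance as equivalence, and watch for later drift. Total 16S copies cannot confirm success, since they normalise within about four days of antibiotic withdrawal regardless of transfer.

8. For males that fight, gavage two days running, wait a week or more and verify, as these timings apply to young females.

9. Before exchanging the colonies' roles, track both marker sets through a four-week pilot. Antibiotics do not guarantee that gavage works in both directions, and co-housing has not been shown to fix such failures.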